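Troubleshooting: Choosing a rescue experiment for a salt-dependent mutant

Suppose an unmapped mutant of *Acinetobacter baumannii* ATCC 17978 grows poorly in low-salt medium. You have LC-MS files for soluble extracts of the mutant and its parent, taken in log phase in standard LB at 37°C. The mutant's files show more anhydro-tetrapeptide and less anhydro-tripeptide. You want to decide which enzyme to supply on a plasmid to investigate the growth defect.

Soluble fragments come from the wall, so their composition can depend on the wall's makeup as well as on cytoplasmic processing. Loss of the carboxypeptidase ElsL raises anhydro-tetrapeptide by leaving imported fragments uncut. Loss of the transpeptidase LdtAb also gives your pattern, presumably because its wall has no tripeptide stems to release. Going straight to a carboxypeptidase plasmid could mean supplying an activity the mutant already has.

1. Reopen both sets of files and find UDP-MurNAc-pentapeptide. If it is invisible even in the parent, fix detection first.
2. Search for UDP-MurNAc-tetrapeptide, which is the deciding measurement. Cells without ElsL hold a lot of it and have less pentapeptide. Wild type and cells lacking only LdtAb have none detectable.
3. If it accumulates, delete the permease gene *ampG* in mutant and parent. With import blocked, an ElsL defect no longer alters anhydro-tetrapeptide in cells or supernatant. Do not use this test alone, because the response of a transpeptidase mutant is unsettled. Confirm the candidate enzyme's activity with purified protein.
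4. If it is absent, purify sacculi from overnight cultures, digest them with muramidase and compare the strains. A wall made without LdtAb lacks 3-3 cross-links and tripeptide stems. One made without ElsL has more of both, with less cross-linking overall.
5. Back up the wall result with fluorescent D-amino acid labeling. Of these two defects, only LdtAb loss removes side-wall signal.

Is this certain to find the cause of the poor growth? No. It separates the two enzyme losses in this strain in standard LB, but the patterns may differ in low salt, and a wall defect need not explain the growth defect. Restoring the gene and retesting growth checks that link.

Keep the diagnostic cultures in standard LB. Try *elsL* first if the tetrapeptide precursor accumulates, and try *ldtAb* if it is absent and the wall lacks 3-3 cross-links and tripeptide stems.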